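A mass spectrometrist who finds nearly every expected metabolite might assume that the software settings are sound. Yet on some instruments, a default intensity filter keeps each compound's main ion while deleting the weaker companion ions needed to work out its mass. The cure starts with switching the filter off. A gate designed for conspicuous signals fails selectively, and what gets through gives little hint of the loss.

Consider a job in cell biology.

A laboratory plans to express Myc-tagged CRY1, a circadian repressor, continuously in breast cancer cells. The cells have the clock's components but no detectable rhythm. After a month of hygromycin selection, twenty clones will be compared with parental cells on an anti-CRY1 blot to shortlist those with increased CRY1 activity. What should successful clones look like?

The tempting answer is "darker bands", but that expectation would become the intensity filter, with faint, functional clones as the discarded ions. No analogy can tell us that such clones exist. That comes from CRY1 itself, which represses its own gene and the PER proteins that guard it against destruction, even without a rhythm. This probably explains why adding it can lower its total level. A shortlist of dark bands could omit successes while appearing to confirm that activity follows abundance.

A successful clone may have over ten times the parental mRNA and still less total protein. Evidence is slim, so allow for a decrease without insisting on one. Never make extra protein a condition of the shortlist. Use anti-Myc to find all clones with full-length protein, however little, and then measure the target transcript DBP against parental cells. Choose clones in which it consistently falls, ideally along with PER1 and PER2 protein.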